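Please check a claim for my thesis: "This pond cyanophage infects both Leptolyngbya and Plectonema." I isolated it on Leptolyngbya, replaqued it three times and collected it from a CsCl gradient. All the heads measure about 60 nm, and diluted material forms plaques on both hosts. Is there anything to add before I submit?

Change the subject to "this stock" until you know its contents. Genetically different phages with identical outlines can remain companions through replaquing and banding, so each host might support a different one.

Obtain deep reads from the stock's nuclease-protected DNA and assemble them all de novo, keeping every viral contig. Your original sentence stands if a lone genome explains practically all viral reads. Should several assemble, run a PCR specific to each on fresh plaques from both hosts. Propagate, resequence and retest single-marker isolates, or report co-occurrence if the markers stay paired.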